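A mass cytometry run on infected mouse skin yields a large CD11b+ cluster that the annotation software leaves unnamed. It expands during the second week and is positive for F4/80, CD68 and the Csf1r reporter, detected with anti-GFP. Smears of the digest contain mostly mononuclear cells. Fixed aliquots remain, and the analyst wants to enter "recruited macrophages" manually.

**Fix:** Rerun an aliquot with metal-tagged antibodies to Ly6G (1A8) and Ly6C, and divide the cluster's singlets by these markers before naming it. Accept "predominantly monocytes/macrophages" only if most lack Ly6G. Label Ly6G+ cells by phenotype, ideally checking CX3CR1 in separate reporter animals.

**Reason:** Ly6G+ cells of probably non-monocytic origin can arrive late, appear mononuclear and carry every marker listed. Clustering on shared markers can merge them with macrophages.

**Scope:** The evidence rests largely on one viral skin model. If your rerun shows few Ly6G+ cells, dismiss this concern.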